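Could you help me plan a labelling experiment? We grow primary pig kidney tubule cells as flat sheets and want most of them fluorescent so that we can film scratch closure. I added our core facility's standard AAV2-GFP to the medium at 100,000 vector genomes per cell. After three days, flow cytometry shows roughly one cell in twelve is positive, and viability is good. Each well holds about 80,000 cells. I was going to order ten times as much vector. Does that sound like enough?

Sparse labelling in a healthy sheet often arises when the capsid transduces that cell type poorly. Your cells are all bathed in vector, and buying more of a poor match may be an expensive way to gain little.

I would try AAV6 first. In human renal epithelial cultures it can label the great majority of cells at a dose where AAV2 reaches a small minority. That evidence is limited and may not carry over to pig cells, so test it directly.

Get AAV6 with exactly your present cassette, and run it alongside AAV2 and vector-free wells. Recount a spare well and hold the dose steady. For 80,000 cells you need 8 × 10^9 genomes, which is 8 µL of a stock at 10^12 per mL. After 72 hours, image the sheets and score live single cells by flow, using the vector-free wells to define negative.

Then titrate the winner down to the least that gives enough coverage for filming. Check viability and injury markers, since stressed cells could close a scratch differently.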